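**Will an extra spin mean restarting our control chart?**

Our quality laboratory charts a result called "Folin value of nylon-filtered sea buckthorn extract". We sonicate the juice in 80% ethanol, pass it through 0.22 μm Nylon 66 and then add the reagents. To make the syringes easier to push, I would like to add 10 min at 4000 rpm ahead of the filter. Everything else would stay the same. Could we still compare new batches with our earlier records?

**Best answer**

You can. With this extract, a 10 min spin at 4000 rpm followed by 0.22 μm Nylon 66 gives the same reading as that filter alone.

The change that would break your series is moving clarification from one side of the colour reaction to the other. Sea buckthorn extract filtered before the Folin reaction reads lower, by something like a fifth to a third, than extract reacted cloudy and filtered at the end. The difference depends on the sample, so you could not join those two kinds of record with a conversion factor.

Your old and new procedures both filter before the reagents go in, and your reported quantity is explicitly the value of the filtered extract. The spin simply removes some solids before they reach the membrane.

Keep the membrane, extraction, blanks and calibration as they are, and record the added step in your written procedure. Then add the spin and carry on plotting on the existing chart.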